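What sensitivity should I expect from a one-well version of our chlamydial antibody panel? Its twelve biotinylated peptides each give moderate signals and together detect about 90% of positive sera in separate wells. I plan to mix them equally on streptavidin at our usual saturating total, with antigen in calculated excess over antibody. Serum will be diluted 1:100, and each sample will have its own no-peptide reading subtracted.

Sticky sera binding to the plate are the usual concern, but your individual blanks account for those.

What catches my eye is that performance measured with a resource to itself is being used to forecast performance when it is shared. Sharing can make a perfectly good component look poor. In software that grades assembled RNA sequences, an accurate sequence can score at the bottom because a longer one takes its supporting reads. The mechanism is different, but your peptides also divide a fixed allocation, each keeping a twelfth of the surface. Sera now modestly positive could turn negative, so quoting 90% would probably oversell the test.

A mixed well typically gives less signal than the serum's best peptide alone. Excess antigen does not prevent this, probably because an antibody needs two matching peptides close together to hold on through washing. Strong panels may lose only about five points of sensitivity, but with moderate peptides, allow for possibly twenty or more.

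Experience differs between labs, even for small pools, so measure your loss. Run the same sera in both formats with the same detection reagents, and set a fresh cutoff for the mixture from negatives. Compare sensitivities at matched specificity, making sure that weak and single-peptide reactors are represented. If the drop is unacceptable, keep separate wells or find stronger epitopes.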